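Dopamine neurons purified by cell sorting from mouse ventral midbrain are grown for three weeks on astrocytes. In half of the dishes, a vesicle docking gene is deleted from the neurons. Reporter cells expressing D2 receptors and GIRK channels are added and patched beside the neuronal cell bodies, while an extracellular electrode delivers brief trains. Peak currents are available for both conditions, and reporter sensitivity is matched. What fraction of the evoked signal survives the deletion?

The usual estimate is mutant current divided by control current, which runs high whenever a spared source contributes. For normal dopamine neuron current A, surviving fraction r and spared current X, it equals (rA + X)/(A + X).

In electrically stimulated slices, norepinephrine axons provide X and must be suppressed with UK14,304. These dishes were seeded with purified dopamine neurons and contain no such axons. Thus X = 0, and the expression reduces to r.

Go ahead and divide the mean amplitudes, averaging within independent cultures first. Report the result as surviving D2 signal, which need not track release linearly.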